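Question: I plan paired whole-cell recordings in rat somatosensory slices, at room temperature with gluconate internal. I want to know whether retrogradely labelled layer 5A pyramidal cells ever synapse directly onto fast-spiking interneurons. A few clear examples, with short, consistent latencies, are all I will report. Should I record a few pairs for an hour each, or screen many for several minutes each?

Best answer: People will warn that slicing cuts axons and lowers connection rates, but you aren't estimating a rate.

A subtler issue is that your measuring device opens into a working cell, and such contact can change how the cell performs. Calcium indicators, for instance, can make mouse dentate neurons more excitable while reporting their activity. At your synapse, dialysing the pyramidal cell appears to raise release probability, nearly doubling EPSPs over 20–30 minutes while reducing failures and paired-pulse ratio. Short and long recordings would therefore give different strengths.

For that to mislead you, though, your claim would have to depend on strength or reliability. You are asking only whether the connection exists, and increased release cannot wire together two unconnected cells. Screen many pairs briefly. Evoke spikes as soon as both recordings are established, average enough sweeps to see a time-locked EPSP, check its latency and move on.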